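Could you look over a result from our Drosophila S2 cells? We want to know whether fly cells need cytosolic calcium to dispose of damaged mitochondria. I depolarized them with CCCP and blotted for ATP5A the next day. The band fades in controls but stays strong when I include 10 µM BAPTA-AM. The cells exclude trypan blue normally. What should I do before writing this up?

First test whether general autophagy still runs at that dose. BAPTA-AM at 10 µM can stall it, preserving ATP5A without any mitophagy-specific calcium requirement.

Prepare vehicle and 2.5, 5 and 10 µM chelator, with and without CCCP. Give half the wells bafilomycin A1, starting with 200 nM for two hours. Blot Atg8a, the fly LC3 counterpart. Flux is the loading-normalized lipidated band with bafilomycin minus that without. Repeat ATP5A only at doses with near-vehicle flux. The 5 µM starting point comes from human Parkin-expressing RPE1 cells, so flies need their own check.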